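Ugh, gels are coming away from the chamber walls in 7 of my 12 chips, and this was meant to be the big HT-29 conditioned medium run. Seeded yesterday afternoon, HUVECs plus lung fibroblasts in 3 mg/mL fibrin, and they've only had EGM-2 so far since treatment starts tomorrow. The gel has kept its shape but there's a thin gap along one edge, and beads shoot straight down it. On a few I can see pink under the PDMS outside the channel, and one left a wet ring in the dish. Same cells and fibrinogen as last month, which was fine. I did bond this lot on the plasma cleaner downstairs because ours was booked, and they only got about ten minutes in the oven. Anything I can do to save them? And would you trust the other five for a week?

I wouldn't try to save the seven. Pink under the PDMS means failed bonding, probably from the different plasma cleaner and short bake. Sealant may stop drips, but won't close the gap bypassing your gel.

The other five share that bond, so I'd use them only as a pilot.

1. Today, stand them in dry dishes, add fluorescent dextran at your usual feeding head, and check for seepage or edge tracking after a few hours.
2. Split those that pass between treatment and control, and recheck daily.
3. Freeze the remaining HT-29 medium in aliquots at -80°C.
4. Bond replacements on your usual cleaner, bake at 70 to 80°C overnight, and peel-test a spare before seeding. The long bake also restores the hydrophobicity that confines the gel during loading.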